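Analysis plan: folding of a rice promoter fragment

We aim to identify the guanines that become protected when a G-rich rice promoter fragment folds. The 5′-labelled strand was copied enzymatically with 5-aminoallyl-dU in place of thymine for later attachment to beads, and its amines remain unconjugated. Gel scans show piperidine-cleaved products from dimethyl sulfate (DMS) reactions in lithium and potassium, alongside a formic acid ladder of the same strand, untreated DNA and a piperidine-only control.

Aminoallyl-dU (X) yields a cleavage band with either formic acid or DMS followed by piperidine. We will therefore match ladder bands to A, G and X, and DMS bands to G and X. Skipping X as though it were thymine would add a numbering error at each occurrence and could make protected tracts appear partly exposed.

Before opening the scans, we will tabulate these positions, giving residue n a fragment length of n−1. Alignment will start from a recognisable cluster, because the smallest products may be missing. The known sequence will separate G from X. Quantification will begin only when the resolved ladder agrees with the combined A, G and X count.

Protection will be 1 − (potassium intensity / lithium intensity), using background-subtracted values normalised to lane totals. Only guanines will be scored, with X annotated separately.

Support for X cleavage is limited, and its strength relative to guanine is unknown, so darkness will not determine identity. Unsettled positions will be checked against the pattern of a thymine-containing copy, which should lack the X bands.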